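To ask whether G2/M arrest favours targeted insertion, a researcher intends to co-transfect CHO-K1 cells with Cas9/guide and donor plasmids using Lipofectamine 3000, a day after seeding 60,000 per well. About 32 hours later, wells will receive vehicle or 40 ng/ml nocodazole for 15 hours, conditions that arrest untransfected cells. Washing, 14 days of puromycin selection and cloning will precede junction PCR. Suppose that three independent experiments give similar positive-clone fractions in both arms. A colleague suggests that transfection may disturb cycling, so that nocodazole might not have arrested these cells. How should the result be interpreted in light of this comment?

Your colleague's concern depends on what a protocol established in untransfected cells takes for granted. Nocodazole needs cells to keep moving through the cycle until they reach mitosis, and it needs a spindle checkpoint to hold them there. Lipofection can slow growth, and Cas9 breaks can stall cells in G1 through p53. To explain your result, though, that stall would have to keep most of the cells that later form clones from reaching G2/M throughout the treatment.

That is unlikely in CHO-K1. The line has mutant p53 and a weak G1 damage checkpoint, and any damage-induced delay tends to fall in G2. Your cells also have 32 hours to recover, and 15 hours of drug covers roughly one cycle. Moderate slowing would reduce the arrested fraction but still leave substantial enrichment over vehicle. Plasmid expression also favours dividing cells, and your readout counts only those healthy enough to form clones.

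The washing step deserves some care, because mitotic CHO cells attach loosely and discarding them would deplete the population of interest. Spinning down the medium and washes and returning those cells removes that risk. Timing also limits the scope of the claim. Cutting and repair can occur before and after treatment, so a modest benefit confined to the arrest would be diluted. Cas9 and donor should still be abundant at 32 to 47 hours, however, so this is a reasonable window to test.

I would read the result as showing that this nocodazole regimen did not detectably increase the fraction of puromycin-resistant clones with targeted insertion. Failed arrest caused by transfection is an unlikely explanation and does not overturn that conclusion. A DNA-content profile of a parallel transfected well would document the arrest for your colleague, but I would expect clear G2/M enrichment. Keep the claim to this schedule, since it does not show that cell-cycle phase never matters.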